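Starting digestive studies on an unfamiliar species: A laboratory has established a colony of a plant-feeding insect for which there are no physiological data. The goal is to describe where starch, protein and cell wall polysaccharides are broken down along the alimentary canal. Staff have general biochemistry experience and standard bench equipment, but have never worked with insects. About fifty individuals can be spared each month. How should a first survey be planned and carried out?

Begin by assaying foregut, midgut and hindgut, separating contents from wall to see which enzymes meet the food. Whole segments can overstate the midgut's role, since its wall enzymes may never reach solid food.

- Practice on ten chilled insects in cold saline, sketching the gut and checking regional pH with indicator paper.
- Use thirty actively feeding individuals of one stage in five pools, saving salivary glands too. Keep ten spare.
- Slit each region and rinse out the contents without scraping. Homogenize each sample in about 300 µL cold saline, spin at 10,000 g for ten minutes, and freeze aliquots and pellets.
- Assay supernatants and resuspended pellets at 30°C and regional pH, using azocasein for proteases and dinitrosalicylic acid for sugars released from 0.5% starch, carboxymethylcellulose, xylan and pectin.
- Include boiled extract and food plant controls, check linearity, and report activity per region, with contents and wall separate.

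Next month, confirm where nutrients disappear against an indigestible marker. For tiny insects, use fluorogenic substrates.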